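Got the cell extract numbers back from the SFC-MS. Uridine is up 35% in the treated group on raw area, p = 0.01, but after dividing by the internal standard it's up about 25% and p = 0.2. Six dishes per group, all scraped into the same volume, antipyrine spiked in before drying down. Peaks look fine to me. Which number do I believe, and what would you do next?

I'd provisionally favour the raw result. The ratios suggest antipyrine is adding scatter. It probably elutes early, in mostly CO2, where the spray can pulse and make areas erratic despite steady retention. It wouldn't track uridine's ion suppression there either. It also runs about 8% higher in the treated group, so 35% could be a little generous.

1. Plot both areas by group and injection order, looking for drift or one bad spike.
2. Inject a pooled extract six times. If the ratio is noisier than raw uridine, antipyrine is adding measurement error. To test for pulsing, repeat with the gradient starting a few points below the modifier percentage your first analyte needs, checking that antipyrine clears the solvent front. If both were already tight, suspect spiking or drying down.
3. Add labelled uridine to equal aliquots at about the endogenous level, and rerun in random order. Trust that ratio, though it can't correct earlier losses.
4. Normalise to pellet protein or parallel cell counts, since equal volumes don't guarantee equal cell numbers.

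Next time, put labelled uridine in the extraction solvent.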